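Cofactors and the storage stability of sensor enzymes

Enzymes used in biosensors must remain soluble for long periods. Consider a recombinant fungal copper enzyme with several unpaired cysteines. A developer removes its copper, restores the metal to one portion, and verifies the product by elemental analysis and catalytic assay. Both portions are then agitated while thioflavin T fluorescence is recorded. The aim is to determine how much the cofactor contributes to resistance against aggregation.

This comparison assumes that restoring copper changes nothing else. Copper, however, can catalyze permanent cysteine oxidation. In superoxide dismutase (SOD1), this can leave metal content and activity intact, and the product may fail to aggregate where enzyme metalated in cells does. The essential safeguards are a thiol measurement and a control that avoids or undoes reconstitution.

1. Set aside enzyme before removing any metal, and determine its copper content. Sites filled in cells are often incompletely occupied.

2. Compare thiols in this reference and both treated portions. Combine protein at 0.5 mg/ml with freshly dissolved 5 kDa maleimide-PEG at 3 mM in 1% SDS, pH 7. Hold at 37 °C for three hours and separate by SDS-PAGE. Every attached PEG slows migration. Read the pattern against the reference, since buried cysteines can escape labeling, and use a variant without free cysteines as a negative control.

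3. Investigate missing thiols by intact mass spectrometry, looking for oxygen additions of 32 or 48 Da. Check whether labeling recovers after reduction and removal of the reducing agent.

4. Establish conditions in which the reference aggregates, and apply them to the reconstituted enzyme and to a portion stripped again. For SOD1, shaking at 37 °C with a Teflon bead gives lags of roughly 10 to 35 hours at pH 3 with 1 M guanidine, or pH 7 with 0.1 M TCEP. Other enzymes need their own conditions.

5. Ascribe protection to copper when thiols are conserved and stripping reverses it. In other cases, compare the reference with apo-enzyme and state the occupancy.

Pending these tests, report a flat trace as no fluorescence increase within the observation period, noting that binding and modification have not been distinguished. Oxidation has only been correlated with blocked aggregation, and some SOD1 variants without free cysteines still aggregate. The concern is smaller with redox-inactive metals or proteins lacking free cysteines.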